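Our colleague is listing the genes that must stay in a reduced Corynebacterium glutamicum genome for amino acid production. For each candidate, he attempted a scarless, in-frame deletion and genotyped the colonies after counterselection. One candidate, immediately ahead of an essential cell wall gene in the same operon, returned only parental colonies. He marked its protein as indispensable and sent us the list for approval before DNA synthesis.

Treating a failed in-frame deletion as proof of essentiality overlooks that the deleted DNA may promote or stabilize the essential neighbor's transcript. Mark this entry unresolved. Replace the gene with a resistance cassette facing along the operon, with its own promoter and no terminator, sparing the neighbor's translation signals. Counterselect with the antibiotic, confirm loss of vector and target, and retain the cassette. If that works, the reduced genome can omit the protein but must preserve downstream expression. Evidence for this remedy is limited, so measure the neighbor's transcript before ordering DNA.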